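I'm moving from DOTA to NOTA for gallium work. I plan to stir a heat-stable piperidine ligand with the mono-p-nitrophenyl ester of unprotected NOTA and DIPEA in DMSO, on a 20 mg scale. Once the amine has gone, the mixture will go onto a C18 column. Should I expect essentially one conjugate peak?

Best answer: Don't count on it. Your chelator brings spare functional groups into the reaction, and wherever those are exposed, one starting material can end up as several forms of the product. Watching it vanish won't distinguish them.

With DOTA's p-nitrophenyl ester, some conjugate can bear up to three extra nitrophenyl groups, presumably on the free acids. Nobody has established how they arise, so for NOTA, with two spare acids, this is only a suspicion. If it holds, collecting one peak would waste usable ligand.

Look for later-eluting peaks 121.02 and 242.04 Da above your conjugate. The DOTA adducts turn into product when the reaction mixture is stirred at 70 °C for about 3 hours. If you find their counterparts, try that on an aliquot with the base still present. Should they shrink while the product grows, heat the rest before HPLC.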